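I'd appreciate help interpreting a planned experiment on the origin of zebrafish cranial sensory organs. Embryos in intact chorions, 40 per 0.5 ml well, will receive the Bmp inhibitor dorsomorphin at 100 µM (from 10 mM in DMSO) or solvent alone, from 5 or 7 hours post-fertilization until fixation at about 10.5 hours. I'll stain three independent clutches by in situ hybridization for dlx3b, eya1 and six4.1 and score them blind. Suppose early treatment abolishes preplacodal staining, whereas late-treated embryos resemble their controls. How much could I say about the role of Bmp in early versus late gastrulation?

The late result is a negative one, so I first ask whether dorsomorphin added at 7 hours could leave enough Bmp signalling to hide a continuing need. The early group helps here, because the same dose, through the same chorions and at the same crowding, abolishes staining. For the late treatment to fail, uptake or sensitivity would have to fall sharply within two hours, or inhibition would have to take most of the remaining three and a half. I see little reason for either. The ectoderm is thin and superficial, 100 µM is a high dose, and phosphorylated Smad normally decays within tens of minutes once the receptors are blocked. A late requirement satisfied by a trace of signalling isn't strictly excluded, but I'd expect substantial inhibition to weaken or shift at least one of three markers. Phospho-Smad1/5 staining shortly after addition would document the block and its timing.

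Could the early loss instead be toxicity or an off-target effect, given the longer exposure? Dorsomorphin does inhibit other kinases. However, late-treated embryos express all three genes while sitting in the drug, so it doesn't simply prevent their transcription. Early Bmp blockade is also expected to expand neural ectoderm at the expense of non-neural ectoderm, which readily explains the loss. Provided the embryos finish epiboly and look dorsalised rather than arrested or dying, poisoning is the weaker explanation.

I'd conclude that Bmp signalling is needed around the late blastula to early gastrula period for preplacodal ectoderm to form, and is largely dispensable for expression of these markers from shortly after 7 hours, allowing for drug entry. That fits an early role in establishing competence, although it doesn't show that Bmp acts directly on these genes. It also wouldn't establish that Bmp must be suppressed later, or that the sensory organs subsequently develop normally, since the experiment ends at 10.5 hours.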